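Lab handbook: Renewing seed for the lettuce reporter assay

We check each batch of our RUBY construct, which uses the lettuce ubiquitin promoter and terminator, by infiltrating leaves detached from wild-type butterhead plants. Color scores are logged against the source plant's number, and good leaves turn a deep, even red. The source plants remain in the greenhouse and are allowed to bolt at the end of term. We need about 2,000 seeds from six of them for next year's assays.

1. Treat these plants as ordinary seed parents, because only their detached leaves received RUBY. Stable, uniformly deep red transformants with this cassette can appear healthy yet self to give just 0–50 seeds, apparently from male sterility, and need wild-type pollen from first flowering. That cannot affect untransformed source plants.

2. Bag the stalks and leave them to self, since normal lettuce needs no hand pollination.

3. Gather heads as they ripen, before the seed scatters, then dry and count it. Six healthy plants should comfortably cover the requirement.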